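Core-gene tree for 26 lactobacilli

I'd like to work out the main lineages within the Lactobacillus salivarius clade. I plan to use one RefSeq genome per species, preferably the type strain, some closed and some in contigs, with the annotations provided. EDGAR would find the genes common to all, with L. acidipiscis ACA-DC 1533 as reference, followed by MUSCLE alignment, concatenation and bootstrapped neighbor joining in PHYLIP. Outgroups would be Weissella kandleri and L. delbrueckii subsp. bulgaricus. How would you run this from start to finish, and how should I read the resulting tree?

If I follow one gene through this pipeline, its main hazard is landing on a contig break or going unannotated. It then drops out of the core for every genome, shortening the alignment without favouring any particular grouping. To distort the main lineages, losses would have to remove most of the signal, or contamination would have to introduce many wrong orthologues. With reasonable RefSeq assemblies, I expect several hundred genes to survive, which is ample.

A surviving gene may also have evolved unusually fast, and neighbor joining can pull long branches towards distant outgroups. That could shift the root or a short internal branch, but is unlikely to rearrange well-separated groups.

I would first confirm strain identities, completeness and contamination, replacing any poor assembly. Then I would compute the EDGAR core with ACA-DC 1533 as reference and both outgroups included, keep single-copy orthologues, align each protein with MUSCLE, trim unreliable ends and concatenate. In PHYLIP, I would run protdist and neighbor for the tree, then seqboot, protdist, neighbor and consense for 100 to 1,000 bootstrap replicates. I would root with the outgroups and check that the main groups persist with each alone.

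The plan should recover the main lineages. I would read well-supported clusters subtended by substantial branches as those lineages, and branch lengths as substitutions per site. Long concatenations readily give high bootstraps, so I would treat very short deep branches as tentative unless maximum likelihood agrees. The tree describes core-gene ancestry, which need not track habitat or accessory genes.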